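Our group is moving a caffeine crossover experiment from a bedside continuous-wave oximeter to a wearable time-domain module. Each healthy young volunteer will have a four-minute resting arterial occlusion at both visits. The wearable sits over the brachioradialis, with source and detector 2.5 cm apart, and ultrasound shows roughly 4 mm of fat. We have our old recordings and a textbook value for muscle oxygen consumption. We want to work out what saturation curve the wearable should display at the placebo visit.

Begin with the tissue. Once inflow stops, metabolism drains a trapped oxygen store. If Q is oxygen consumption per minute and C is the oxygen capacity of haemoglobin and myoglobin in the same volume, muscle saturation falls at roughly 100Q/C points per minute.

Next, add the measurement. Light also crosses less active skin and fat. As a simple sketch, the reading is S = wM + (1 − w)F, where M and F are muscle and superficial saturation and w is the muscle's weight. If F changes little, the slope shrinks by the factor w. The algorithm contributes another factor, g, through its treatment of scattering, for example. The displayed rate is therefore:

r ≈ g × w × 100Q/C.

Neither g nor w is known, and both can change between devices. Consumption alone cannot supply r, and neither can the old recordings. Despite its potential for depth sensitivity, time-domain NIRS can fall less than half as fast as a clinical continuous-wave monitor. Which factor causes that gap, and which device is more accurate, remain unsettled.

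The rate must therefore come from measurement:

1. Match instrument, geometry and muscle. For a bulk time-domain fit with this placement, start near 70% and allow about 4 points per minute, commonly 3 to 5.

2. Calculate minimum = baseline − r × duration. Here, 70 − 4 × 4 = 54%, provided the slope persists. Expect recovery near 1 point per second, then an overshoot.

3. Pilot the wearable, because these starting values rest on narrow evidence. Fix the site, record fat thickness and confirm that the finger pulse disappears.

4. Fit the fall over the first minute and recovery from release to the baseline crossing, then update the prediction.

5. Before reusing old data, record with both devices, plot their difference against their mean, and check for clipping. A constant offset cannot reconcile different slopes.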